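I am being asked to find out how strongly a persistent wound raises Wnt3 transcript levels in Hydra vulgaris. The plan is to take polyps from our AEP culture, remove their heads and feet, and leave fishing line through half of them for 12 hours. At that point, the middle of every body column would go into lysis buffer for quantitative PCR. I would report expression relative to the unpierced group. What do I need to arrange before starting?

The strain makes me pause, because AEP is the wrong animal for growing a head out of this wound. With both ends cut off and a line across the column for 12 hours, Basel and 105 go on to make ectopic oral structures, and AEP does not. If my job were to count tentacles on day four, I would order one of those two, or try any untested stock alongside Basel.

But my samples go into lysis buffer at 12 hours, and the question concerns only the transcripts present then. All three strains upregulate Wnt pathway genes at that stage. AEP has the response I have been asked to measure, so establishing another culture would only delay the work.

That leaves the ordinary preparations. I need 0.3 mm line, passed crosswise through the middle of the column straight after the amputations. I will trim the unpierced controls in the same session, discard animals that heal around the line, and collect matching tissue from both groups. I will book the PCR machine and go ahead with our AEP polyps.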